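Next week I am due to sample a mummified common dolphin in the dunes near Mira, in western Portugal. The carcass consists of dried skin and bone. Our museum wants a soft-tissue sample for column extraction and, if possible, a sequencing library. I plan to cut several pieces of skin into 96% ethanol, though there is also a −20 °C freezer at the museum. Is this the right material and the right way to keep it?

Yes, it is. The time to reconsider skin is when a mummified dolphin still has muscle and you need long fragments. Frozen muscle then tends to give less broken DNA, though labs differ on this and it calls for a local check. Your carcass has only skin and bone, so there is no muscle to collect or compare, and skin is the right soft tissue. It also tends to give plentiful, clean DNA.

Ethanol is the right storage too, because skin from mummified carcasses gives less fragmented DNA from 96% ethanol than from the freezer. Brush off the sand, cut several pieces with clean instruments, and submerge them fully. For extraction, disrupt the tissue well and leave it to digest overnight.

Look at the extract on an agarose gel or an automated electrophoresis system before ordering a library, since a concentrated sample can still consist of short pieces. Take the skin in ethanol as planned, and budget for a library preparation suited to degraded DNA.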